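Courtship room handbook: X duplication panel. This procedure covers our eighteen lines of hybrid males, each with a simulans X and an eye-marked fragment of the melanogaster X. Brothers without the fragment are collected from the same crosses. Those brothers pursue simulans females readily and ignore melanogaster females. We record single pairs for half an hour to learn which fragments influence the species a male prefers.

1. Pilot F1 hybrid females, confirming that they are disfavored but sometimes courted. A fragment can alter preference without making pure melanogaster females acceptable.
2. Divide each line's males equally between F1 and simulans females, so every line supplies its own baseline.
3. Subtract the proportion courting simulans females from the proportion courting F1 females. Flag positive values that pass Holm-corrected Fisher's exact tests, because these indicate reversed preference.
4. Judge flagged lines against other carriers. Fragment-free brothers court much more overall, making ordinary lines look shifted.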